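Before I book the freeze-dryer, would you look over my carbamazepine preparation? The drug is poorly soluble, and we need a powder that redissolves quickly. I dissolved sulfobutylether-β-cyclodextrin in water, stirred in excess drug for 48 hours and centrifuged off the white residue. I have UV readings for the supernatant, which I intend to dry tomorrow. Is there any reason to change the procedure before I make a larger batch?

Go ahead with your procedure. Water can be a poor choice when a sparingly soluble drug must enter an insoluble, crosslinked cyclodextrin network. There, dissolving the drug fully in ethanol and filtering out the soaked polymer can load much more. Your cyclodextrin, however, is uncrosslinked and dissolved. Water promotes its binding to carbamazepine, and the resulting complex stays in the liquid you are keeping. Discard the residue of excess drug, freeze-dry the supernatant and assay the powder, saying whether your percentage refers to carrier mass or total mass.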